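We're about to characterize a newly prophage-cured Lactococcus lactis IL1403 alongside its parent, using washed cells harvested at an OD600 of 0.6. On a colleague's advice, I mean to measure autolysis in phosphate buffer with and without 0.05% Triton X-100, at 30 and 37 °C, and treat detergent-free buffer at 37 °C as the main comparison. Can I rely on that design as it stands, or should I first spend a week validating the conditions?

Yes, you can use it without a pilot, because washed, exponential-phase IL1403 derivatives are exactly the cells in which it is known to work. Prophage-free cells lyse faster than the parent in plain buffer at 37 °C. Triton erases that gap, and plain buffer at 30 °C gives weak lysis in both strains. Halos on killed Micrococcus also look alike, so they would be no substitute.

Grow three or more independent cultures per strain. Wash each once in 50 mM potassium phosphate, pH 7.0, resuspend to an OD600 of 0.7 with and without detergent, and read at both temperatures every 15 minutes. From blank-corrected values, percentage lysis is 100 × (1 − OD at time t / starting OD). Within each condition, weigh the difference between strains against the scatter among cultures.

Overlapping Triton curves will not contradict a gap in plain buffer. Go straight to the full experiment, and report the detergent-free 37 °C result as your main comparison, with its conditions stated.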